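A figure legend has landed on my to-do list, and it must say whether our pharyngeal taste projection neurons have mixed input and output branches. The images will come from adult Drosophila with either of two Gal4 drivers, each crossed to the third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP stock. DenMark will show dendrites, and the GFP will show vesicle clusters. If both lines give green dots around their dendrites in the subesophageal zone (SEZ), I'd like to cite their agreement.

A rushed legend would mistake that agreement for independent confirmation. Both crosses share a stock that gives green in the adult SEZ across taste projection neuron drivers, with either dendrites or terminals there. The reporter itself is the prime suspect, though that isn't settled.

What I need most is the reporter without any Gal4. I'll breed those flies with matching reporter dosage, then stain and scan several brains together with both lines at fixed settings. Any pattern they share gets called background. Real terminals can sit amid it, so I'll retain dots clearly brighter than the control range in that location.

Even empty controls would leave ownership of the dots open. For surviving dots, I'll try single-cell clones with a third membrane color, looking for alignment with branches slice by slice. Those branches must also carry tagged Bruchpilot-short, an independent release-site label, judged against its own Gal4-free control.

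Until both tests succeed, I'll name the principal input and output areas, mention the SEZ dots, and leave "mixed branches" out.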